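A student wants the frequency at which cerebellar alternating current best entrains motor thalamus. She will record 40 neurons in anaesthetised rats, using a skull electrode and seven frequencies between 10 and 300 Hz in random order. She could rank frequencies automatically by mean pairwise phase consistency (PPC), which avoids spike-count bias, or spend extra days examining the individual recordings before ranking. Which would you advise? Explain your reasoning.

Model answer: The automatic ranking condenses each response to a single figure before anyone knows whether its components agree. When they don't, a large effect is reported as a small one. Plant pathologists meet this when a resistance gene relieves yellowing but leaves curling intact, so that an overall severity grade undersells the protection.

The components here are groups of spikes. PPC rewards pairs at similar phases and penalises pairs at opposite phases. Thalamic cells under cerebellar stimulation often have two preferred phases half a cycle apart, so rewards and penalties can balance. Because this is commonest near maximal entrainment, around 80–125 Hz, the ranking would flatten the true optimum and could select the wrong frequency.

She should examine the recordings, plotting a phase histogram for each neuron at all seven frequencies. She should then calculate PPC on both unaltered and doubled phases, as doubling makes opposite spikes count as agreeing. Responsiveness should be judged from the larger value, against a chance level obtained by repeating the calculation with false cycle lengths unrelated to the stimulus or its harmonics. To locate the optimum, she should plot both tuning curves alongside the fraction of two-peaked cells, remembering that peaks must be half as wide to score equally after doubling.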